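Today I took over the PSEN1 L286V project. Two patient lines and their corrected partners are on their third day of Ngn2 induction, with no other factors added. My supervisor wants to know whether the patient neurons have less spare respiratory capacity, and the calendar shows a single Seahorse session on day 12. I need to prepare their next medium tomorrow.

I should move all four lines to B-27 minus antioxidants on day 5 and treat that as the main experiment. Our regular supplement may protect the patient neurons enough to make their reserve look healthy.

I must book day 20 too. Day 12 can suffice when miR-9/9* and miR-124 speed maturation, but these cells have only Ngn2, so overlapping traces that early would settle nothing.

Because other groups have had mixed outcomes, I will leave some wells on complete B-27 and see whether the supplement matters in our hands.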